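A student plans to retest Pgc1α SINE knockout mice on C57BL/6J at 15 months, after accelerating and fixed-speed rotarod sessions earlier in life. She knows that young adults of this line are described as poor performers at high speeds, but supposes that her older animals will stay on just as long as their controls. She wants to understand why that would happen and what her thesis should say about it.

**Why would the older knockouts keep up?**

The pattern is clear, but its cause is unsettled. At 4 to 6 months, knockouts with no known rotarod training are impaired from 20 to 32 rpm. At about 8 months, after a handful of accelerating trials, neither sex shows a detectable deficit on that test, and the match with equally experienced controls persists past a year. Skill gained on the rod may cover the impairment. However, that comparison is between cohorts, so age, site or handling could also be responsible. She should not read the match as recovery, because the older, experienced knockouts are impaired on an unfamiliar reversing rod.

**How could she find out whether practice is responsible?**

She would need littermates kept off the rod and matched to the trained mice for age, site and handling, with both genotypes in each group. All would get two trials accelerating from 0 to 10 rpm, followed by two apiece at 16, 20, 24, 28 and 32 rpm. Trials last up to 60 seconds and are at least 5 minutes apart. Within each group, she would subtract the knockouts' mean latency from the controls' mean latency. A clearly larger gap among the untrained mice would support masking by practice. Without that comparison, she can offer learning only as a possibility.

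**What should she do with the animals she has?**

She can detect the deficit without explaining the null. She should give each mouse two trials at 10 rpm, up to 5 minutes long, with rotation reversing about every 15 seconds, and compare latencies to fall. The familiar protocols should be repeated at about the same age, so that age cannot explain a disagreement between tasks. Her thesis need not choose between novelty and difficulty as the reason reversal is sensitive, since that is unresolved. She should report the fixed-speed result with the full training history and run the reversal trials before writing anything about normal coordination.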